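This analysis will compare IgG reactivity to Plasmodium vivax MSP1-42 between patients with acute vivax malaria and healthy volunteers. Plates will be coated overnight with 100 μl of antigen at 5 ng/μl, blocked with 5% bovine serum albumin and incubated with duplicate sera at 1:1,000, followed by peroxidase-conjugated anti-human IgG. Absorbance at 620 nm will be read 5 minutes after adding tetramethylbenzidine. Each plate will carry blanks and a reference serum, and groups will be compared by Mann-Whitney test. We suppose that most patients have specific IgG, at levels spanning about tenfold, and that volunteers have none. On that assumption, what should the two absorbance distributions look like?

Volunteer absorbances should form a tight cluster just above the blanks, while patient absorbances should form a broad, clearly higher distribution, probably with a tail towards high values. The few patients without specific IgG will overlap the volunteers, and the Mann-Whitney test should show a clear difference.

Volunteer sera at 1:1,000 will contribute only slight nonspecific binding. In patient wells, the 500 ng of coating antigen offers ample binding sites, so colour should rise with specific IgG. The reaction is read unstopped, as is appropriate for the blue product at 620 nm, and could in principle plateau. However, five minutes is early in a development that usually runs for 10 to 30 minutes, so most wells should still be gaining colour. Any flattening of the strongest signals might make the absorbance spread less than tenfold, but it would leave those patients far above the volunteers and barely affect a test based on ranks.

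We will therefore average blank-subtracted duplicates, normalise plates to the reference serum, and report each group's median and interquartile range.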